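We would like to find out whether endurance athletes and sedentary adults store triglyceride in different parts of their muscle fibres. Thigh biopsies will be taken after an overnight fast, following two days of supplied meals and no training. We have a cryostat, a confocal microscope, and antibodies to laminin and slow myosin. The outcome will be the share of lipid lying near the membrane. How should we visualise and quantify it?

The last meal or workout would be most people's worry, but your two controlled days take care of that. The delicate part is that your outcome is a proportion assigned to a place. Anything a stain overlooks elsewhere, or wrongly includes in that place, inflates the proportion, and the images can still look excellent.

The customary choice, Oil Red O, errs in just this way at the fibre margin. Expect it to reveal about half as many droplets as BODIPY 493/503, or fewer, and to put more of the lipid near the membrane. High background and staining of membrane lipids may be responsible. You can't assume that the error cancels between groups whose droplets may differ, so a difference in visibility could be reported as a difference in storage.

Don't base a claim about location on Oil Red O alone. Mount an athlete's and a sedentary person's sections together, fix them, apply your antibodies, and stain with BODIPY for 20 minutes away from light. Excite at 488 nm, record your emission window, and finish imaging within about a day. Starting with 13 fibres of each type per biopsy, measure stained area at uniform thresholds in the centre and in bands 2 µm and 5 µm deep. BODIPY isn't proven unbiased either, so reserve some fresh tissue in fixative for electron microscopy.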